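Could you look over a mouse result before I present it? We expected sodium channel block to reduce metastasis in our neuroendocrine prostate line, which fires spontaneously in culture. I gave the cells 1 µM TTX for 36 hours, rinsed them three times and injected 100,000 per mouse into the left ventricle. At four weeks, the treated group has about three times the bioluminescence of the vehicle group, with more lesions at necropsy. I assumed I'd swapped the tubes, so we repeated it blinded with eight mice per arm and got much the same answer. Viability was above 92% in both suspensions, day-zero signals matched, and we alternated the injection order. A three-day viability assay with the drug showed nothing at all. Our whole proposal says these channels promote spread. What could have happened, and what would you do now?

My best bet is rebound hyperexcitability. Excitable cells can compensate for prolonged silencing, and TTX washes off in minutes, so you may have injected cells that fired more than controls. I believe the result, but the channels were unblocked in the mouse, so your proposal could still be right.

Rebound needs confirming in your line. Repeat the treatment in dishes and measure firing by patching or calcium imaging during TTX and at 1, 6, 24 and 48 hours after rinsing, alongside the activity marker phospho-CREB. This also confirms silencing, since Nav1.5 is only partly blocked at 1 µM. Include a one-hour exposure, which should cause little adaptation.

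Compare colony formation with vehicle, continuous TTX and washout, since three-day viability can miss these effects. If firing overshoots, compare transendothelial migration too. A decrease under continued block and an increase after washout would support your hypothesis. Without an overshoot, pretreatment may have improved survival in circulation, so compare survival in suspension and image the next mice at 24 and 72 hours. The channels might also restrain colonisation in this line.

To settle that, use sustained suppression in vivo, through inducible knockdown of the dominant channel, or expression of Kir2.1 or PSAM4-GlyR with its ligand uPSEM817, as systemic TTX is too toxic for full block. Check that your choice silences these cells, and maintain it from injection onward. Add an orthotopic model eventually, because cardiac injection bypasses local invasion.

Present it as “transient TTX pretreatment increases metastatic colonisation”, with rebound as the hypothesis you are testing next.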